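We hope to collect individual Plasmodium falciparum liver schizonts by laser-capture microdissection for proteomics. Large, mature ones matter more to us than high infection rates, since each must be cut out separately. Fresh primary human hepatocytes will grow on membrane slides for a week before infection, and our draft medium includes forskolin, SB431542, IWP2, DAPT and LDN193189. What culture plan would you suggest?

Simplify the medium before preparing any slides. Although three of those compounds benefit the parasite singly, all five together give poor schizont size and numbers in primary human hepatocytes infected after a week. That works against collecting plenty of material per cut.

Choose one additive by what you need. Either SB431542 or DAPT would be appropriate if you wanted more targets, but IWP2 gives the larger, more mature schizonts you are after. Feed your slides serum-free Williams' E with B27 and 0.5 µM IWP2, both before and after inoculation.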